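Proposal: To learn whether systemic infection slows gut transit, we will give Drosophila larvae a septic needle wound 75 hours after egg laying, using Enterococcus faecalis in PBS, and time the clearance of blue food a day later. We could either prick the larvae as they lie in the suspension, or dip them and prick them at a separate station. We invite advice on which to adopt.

Review: Either route opens a pressurised cavity containing the organ to be assayed, and pressure released through a hole tends to carry soft contents with it. These larvae regularly push out gut and fat body when punctured in PBS, and the suspension should be no safer. Slow clearance from an injured gut could therefore be blamed on infection.

Choose dipping, provided that the puncture is then made under mineral oil. In practice this keeps the organs inside, for reasons still unknown, and the coating remains infective. Dip briefly at OD600 10, transfer to 50 µL of oil on stacked parafilm, and pierce abdominal segment 7 or 8 from the side. Put sterile wound and unwounded controls directly into clean oil. Chill all groups in their oil on ice for ten minutes, remove any with exposed tissue, and return the rest to food.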